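When does an unstained specimen mean that nothing is there? Biologists comparing insect glands can find one species consistently negative for lipid, then puncture the gland and watch its contents take up dye. The wall was keeping the stain out. Any test applied from outside is partly a test of entry.

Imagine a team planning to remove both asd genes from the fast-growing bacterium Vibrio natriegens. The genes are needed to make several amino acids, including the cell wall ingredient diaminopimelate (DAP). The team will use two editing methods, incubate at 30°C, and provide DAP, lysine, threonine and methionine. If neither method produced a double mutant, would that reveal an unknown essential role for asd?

The inference treats nutrients offered as nutrients received, but a compound held at a boundary can rescue nothing. DAP faces the bacterial envelope as the dye faces the gland wall. If it is excluded, both methods fail for the same reason, and ordinary starvation masquerades as new biology.

Added DAP indeed seems unable to rescue this species, though the evidence covers one strain and poor import remains a conjecture. A fixed gland can be pierced, but these cells must keep dividing. The team should first supply continuously expressed asd1 on a plasmid that the editing cannot target, and then delete the last chromosomal copy, checking by PCR and sequencing. They should also edit empty-vector cells on DAP. Mutants arising only with the spare gene would show that the editing works and that the gene should stay in place, but failed feeding and an unknown role would both give that result, so the team must measure DAP uptake before claiming new biology.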